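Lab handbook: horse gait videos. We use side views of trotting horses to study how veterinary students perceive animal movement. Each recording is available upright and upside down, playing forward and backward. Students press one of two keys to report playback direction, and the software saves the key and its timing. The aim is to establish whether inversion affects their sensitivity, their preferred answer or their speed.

1. Give each orientation its own block, changing only at a break. In a fully shuffled session, an upside-down horse may invite "backward" simply by looking wrong, and switching may slow inverted trials. The schedule could thus create bias and speed differences.
2. Start half the students with upright horses and half with inverted ones, so that practice and fatigue are balanced.
3. Shuffle equal numbers of forward and backward clips within blocks, so that the answer stays unpredictable.
4. Use identical recordings in both orientations and accept answers after playback, to equate cues and viewing time.
5. Separate sensitivity from bias for each student and orientation: d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2. H and F are the "forward" rates for forward and backward clips, and z is the inverse cumulative normal.
6. Compare d′, c and log response time, including block order to detect carryover. A real sensitivity difference should survive blocking.

This precaution rests on limited evidence from faces. To check it for horses, randomly assign students to mixed or blocked sessions of equal length and test the design-by-orientation interaction.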